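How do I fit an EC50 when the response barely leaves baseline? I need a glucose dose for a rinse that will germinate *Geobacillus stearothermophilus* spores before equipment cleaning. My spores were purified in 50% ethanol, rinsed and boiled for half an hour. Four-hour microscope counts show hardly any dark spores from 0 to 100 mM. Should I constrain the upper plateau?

No constraint will rescue this curve. Boiling ethanol-purified *Geobacillus* spores can almost abolish their sugar response, even after rinsing, although each treatment activates them when used alone. Prepare fresh spores and pick one: 50% ethanol for an hour at 25 °C followed by four water washes, or water washing followed by 30 minutes at 100 °C and cooling on ice. Few strains have been examined, so first compare neither, each and both treatments in 100 mM glucose. Then repeat the dose series with a responsive preparation and fit that.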